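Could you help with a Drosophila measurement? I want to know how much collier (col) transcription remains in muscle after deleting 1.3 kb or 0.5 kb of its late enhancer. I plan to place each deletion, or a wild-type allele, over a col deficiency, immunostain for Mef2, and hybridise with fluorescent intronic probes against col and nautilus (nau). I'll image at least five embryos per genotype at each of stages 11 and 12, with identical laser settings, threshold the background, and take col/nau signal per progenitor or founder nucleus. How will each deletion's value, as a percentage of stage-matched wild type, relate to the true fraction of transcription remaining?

Intronic probes detect nascent RNA at the gene, so the signal reflects current transcription with little contribution from stored message. Every genotype carries one col allele over the same deficiency, making the comparison direct, and nau corrects for differences in probe penetration and imaging depth.

The ratio would mislead if nau itself changed. A change between stages 11 and 12 cancels, because each deletion is compared with wild type at the same stage. A change between genotypes would require nau to respond to reduced Col protein, since the deletions do not touch the nau locus. However, nau is switched on broadly in muscle progenitors and founders, most of which never express col. Your deletions also leave the early col enhancer intact, so these cells have already received Col protein when you measure them. There is little reason to expect an appreciable shift in nau during this short window.

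Each percentage should therefore approximate the true fraction of col transcription remaining at that stage. A value of 30% means roughly 30% of the output of one wild-type allele. Any continuing activity of the early enhancer is part of that output, so the deletions may have less effect at stage 11 than at stage 12. With five embryos per group, treated as the replicates, you can expect to resolve large reductions and to rank the two deletions if they differ substantially.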